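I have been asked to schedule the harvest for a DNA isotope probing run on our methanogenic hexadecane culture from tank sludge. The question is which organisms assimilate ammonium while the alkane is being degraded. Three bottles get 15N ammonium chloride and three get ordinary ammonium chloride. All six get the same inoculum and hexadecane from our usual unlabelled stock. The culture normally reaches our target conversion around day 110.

Do the treatments need separate dates? That would be a concern if one were growing on uniformly 13C-labelled hexadecane, which methanogenic cultures can degrade many weeks late. Here, though, the label is in the ammonium. Every bottle gets the same ordinary alkane on which our records are based, so that reason for staggering is absent.

I will book all six for day 110 and keep the same-day triplicates. As usual, I will record methane before extraction and then compare the density profiles of the two treatments.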